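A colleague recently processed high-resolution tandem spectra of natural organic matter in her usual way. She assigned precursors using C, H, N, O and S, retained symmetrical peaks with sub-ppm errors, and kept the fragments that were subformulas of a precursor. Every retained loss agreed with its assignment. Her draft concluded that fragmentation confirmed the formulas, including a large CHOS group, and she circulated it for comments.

The agreement was guaranteed, since the filter removed anything that could disagree. Peak shape offers little reassurance either. Width is m/R, so at m/z 300 and a resolving power of 300,000, ions less than roughly 1 mDa apart appear as one. Her CHOS group in particular could include phosphorus or halogen compounds.

She should restore the discarded fragments, recalibrate on CO₂ and H₂O losses, and take the measured difference between every singly charged precursor and product in each window. These differences should be searched, initially at ±0.2 mDa, against a large collection of same-polarity reference losses that includes P, Cl and F. For each precursor, she can then count compatible and incompatible matches separately, using decoy losses and altered tolerances to gauge coincidence.

Where losses with the excluded elements persist above chance, the draft should say "possibly mixed or misassigned," and the formula search should be rerun with them included. How commonly this happens is unknown, so she should pursue each flagged case through isotopologues or higher resolution. Weak precursors with few matches remain untested.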